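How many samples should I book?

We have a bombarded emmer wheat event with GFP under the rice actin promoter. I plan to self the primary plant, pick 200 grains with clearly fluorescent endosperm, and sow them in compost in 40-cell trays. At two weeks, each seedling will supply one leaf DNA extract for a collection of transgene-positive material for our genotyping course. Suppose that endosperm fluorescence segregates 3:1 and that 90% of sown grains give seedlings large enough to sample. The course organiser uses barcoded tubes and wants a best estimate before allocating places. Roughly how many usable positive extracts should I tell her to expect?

We are scoring one tissue and sampling another, so we need to know whether the endosperm speaks for the embryo. Sorting by endosperm markers works in cereals such as maize because the egg and polar nuclei descend from one meiotic product, while the two sperm come from one pollen grain. Emmer does the same. Being tetraploid doesn't disturb that, and fertilisation by two different pollen grains should be too rare to affect a booking.

We also need the glow to reflect the grain's own genotype. The actin promoter can be active in maternal tissue, and grain coats autofluoresce, but neither would give us a clear 3:1 segregation in the endosperm. That ratio fits one expressing locus and argues against serious chimerism in the primary plant. Since we pick only fluorescent grains, we have already removed the negative quarter and shouldn't subtract it again. About a third of our seedlings will be homozygous and the rest hemizygous, all of them positive.

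Bombardment can leave rearranged copies, unlinked fragments and loci prone to silencing. Those would matter if we needed green leaves or a simple copy number, but the course needs DNA carrying the transgene, and a silenced copy still amplifies. Two-week-old wheat leaves are also easy material to extract, so we have no reason to build in a substantial further loss.

That leaves establishment, and our 90% already covers both germination and reaching sampling size. From 200 grains we get 180 seedlings, with a binomial standard deviation of just over four.

Let's tell her to expect about 180 usable positive extracts, most likely between 170 and 190. Given the 90% establishment rate, we can be confident in that estimate and sow as planned.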